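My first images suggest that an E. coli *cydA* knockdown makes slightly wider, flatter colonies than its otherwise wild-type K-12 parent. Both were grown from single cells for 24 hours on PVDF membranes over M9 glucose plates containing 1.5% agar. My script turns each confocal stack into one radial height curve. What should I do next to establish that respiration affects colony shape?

Reporting this now could credit respiration with a shape produced by cell movement. Motile K-12 remains mobile on a membrane even when the plate beneath is 1.5% agar, and its colonies come out skewed and variable. Your script would turn a lobe on one side into a low, broad rim, which looks like flattening.

Repeat the experiment with the knockdown and its control both built in a ΔfliC parent. Eliminating flagellin is enough to obtain consistent, rotationally symmetric colonies. Leave the switching adhesin genes *flu* and *fimA* alone, as deleting them may introduce another shape change.

First photograph your current parent beside the ΔfliC version after 24 hours. Inspect the outlines and the height curves along several directions before running the script, because the improvement has only been judged from images under one set of conditions. Then overlay independent replicates of equal age, examining slopes as well as overall dimensions. If flattening persists, flagellar movement cannot explain it, and your case for respiration is stronger.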